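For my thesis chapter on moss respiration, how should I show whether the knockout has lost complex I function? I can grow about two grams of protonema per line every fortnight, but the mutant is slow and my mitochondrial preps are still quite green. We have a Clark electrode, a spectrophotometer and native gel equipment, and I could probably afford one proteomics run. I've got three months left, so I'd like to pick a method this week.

Use blue native PAGE with an in-gel NADH/nitroblue tetrazolium stain, which needs little material and tolerates green preps. Solubilise 50 to 100 µg protein with 1% dodecyl maltoside, run wild type and knockout in three biological replicates, and Coomassie stain duplicate lanes for loading. Look for loss of the purple band near 1 MDa. A wild-type dilution series gives your detection limit.

The stain only reports the flavin site, so back it up by measuring rotenone-sensitive deamino-NADH:decylubiquinone activity at 340 nm in freeze-thawed membranes, especially if a band remains. Deamino-NADH largely avoids the alternative dehydrogenases that make Clark electrode results ambiguous.

Save proteomics for identifying any subcomplexes, since it cannot show function. Start bulking up the mutant now, and practise on wild type while it grows.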